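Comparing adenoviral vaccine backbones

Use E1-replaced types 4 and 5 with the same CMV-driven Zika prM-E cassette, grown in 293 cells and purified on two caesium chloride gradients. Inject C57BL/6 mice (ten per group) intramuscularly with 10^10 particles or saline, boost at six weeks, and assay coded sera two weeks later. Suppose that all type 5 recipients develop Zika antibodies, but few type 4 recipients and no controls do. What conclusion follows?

Your readout, assuming a standard binding assay, responds to mouse immunoglobulin sticking to whatever is in the Zika antigen preparation. Saline controls receive neither adenovirus nor producer-cell protein, so I would first ask what a type 5 vector making no Zika antigen would give. It would raise plenty of anti-capsid antibody, but that should not recognise Zika E. Antibodies to residual 293 proteins could bind a crude cell-derived antigen, but two caesium chloride gradients remove most of that material, and the type 5 stock would have to be much dirtier than the identically purified type 4. That is unlikely to explain your split, particularly with purified E as the target.

Could a type 4 response be hidden? Both vectors encode the same antigen, so the assay should recognise antibodies from either equally well, and anti-vector antibodies will not mask them. Two weeks after a boost is also a sensible time to sample. Negative mice may have titres below detection, but that still means a weaker response.

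The more substantial question is whether equal particle numbers deliver equal amounts of antigen. Infectivity per particle can differ severalfold or more between stocks, and the types may differ in expression in mouse muscle. This could contribute to the gap, although the few type 4 responders suggest that the vector works. It affects the explanation rather than the comparison at a fixed particle dose. Infectious titres and E expression in transduced cells would tell you whether you simply had a poor batch.

You can conclude that this type 5 vector induces Zika antibodies more reliably than this type 4 vector in C57BL/6 mice at 10^10 particles on this schedule. That does not establish neutralisation or show that type 4 fails to induce T cells or protection. Nor does it rank them in people, where existing type 5 immunity is common.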